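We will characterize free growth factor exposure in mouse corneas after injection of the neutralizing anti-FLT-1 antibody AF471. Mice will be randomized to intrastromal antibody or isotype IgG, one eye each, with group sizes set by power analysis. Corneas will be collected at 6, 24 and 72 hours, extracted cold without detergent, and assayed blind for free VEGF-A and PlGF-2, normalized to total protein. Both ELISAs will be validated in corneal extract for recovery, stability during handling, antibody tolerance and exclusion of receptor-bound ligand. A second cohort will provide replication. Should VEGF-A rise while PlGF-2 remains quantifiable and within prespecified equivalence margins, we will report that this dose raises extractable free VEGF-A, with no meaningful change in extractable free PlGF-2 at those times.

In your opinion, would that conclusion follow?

Since FLT-1 binds both VEGF-A and PlGF-2, we might expect blocking it to free both, so let's ask whether a rise in only one would signal an artifact. It need not. The ligands differ in abundance, affinity, production and clearance, and their free pools can respond differently. The proposed statement also makes no claim that the antibody displaces one selectively.

Could the assays create the difference? An ELISA that detected receptor-bound PlGF-2 could stay flat while the free fraction rose, and antibody carried into the extract could distort either reading. However, we are validating both assays for exclusion of bound ligand and for antibody tolerance in corneal extract. A floor effect is also covered, because PlGF-2 must remain quantifiable, and equivalence margins prevent us from mistaking noisy data for no change.

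Next we look at extraction. PlGF-2 and the longer VEGF-A isoforms bind heparan sulfate, so released ligand could stick to matrix and leave with the pellet in a detergent-free preparation. Dilution could also shift binding after homogenization. Those effects would undermine a claim about free concentrations in living stroma, but our claim concerns extractable free ligand, and the recovery and stability checks address losses and drift during handling.

What about the injection itself? Wounding can induce VEGF-A, but control eyes receive the same injury and IgG. If blockade causes further VEGF-A production, that still counts as an effect of this dose. Swelling mostly adds water, which protein normalization sidesteps, and a large protein influx would push both ratios down. We could miss a brief PlGF-2 pulse between collections, but the wording is restricted to the sampled times.

I think the conclusion would follow, and we should go ahead as planned. Provided the validations pass and the second cohort agrees, I am fairly confident that the risk of misleading readers is low, because the statement stays within the dose, times and extractable pools actually measured.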